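Normal calcium signals, a neuroscientist would assume, mean normal firing. But after several days of expressing the sodium channel NaChBac, fly memory neurons can show ordinary calcium responses in their axons while hardly spiking. Slow voltage changes probably let calcium in instead.

Microbiologists meet something similar when bacteria lacking their receptor for the iron carrier transferrin still grow on it under mild iron restriction. The receptor looks unnecessary, probably because some iron comes loose and enters through another transporter. In both cases, a healthy readout seems to be supplied by a different route.

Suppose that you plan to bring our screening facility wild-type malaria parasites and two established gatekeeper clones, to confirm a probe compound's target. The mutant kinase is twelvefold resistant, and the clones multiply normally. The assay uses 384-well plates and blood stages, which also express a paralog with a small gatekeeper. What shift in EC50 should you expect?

Our plates record how much growth occurs, whatever supports it, so a defect that something else covers will be invisible. Your clones' growth may be like those calcium signals, with the paralog doing the job of the spare iron transporter. A gatekeeper mutant can be only half as active yet grow normally, apparently through greater reliance on a second kinase. Your paralog's small gatekeeper may also admit the probe. If so, the mutant-to-wild-type EC50 ratio could be near or even below one, so we cannot promise a shift, and its absence would not prove off-target action.

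Before booking, compare the two enzymes on a separate substrate, normalised to enzyme amount. Along with your probe, send a selective paralog inhibitor and a second target inhibitor that the mutant resists and that spares the paralog. We will add an unrelated drug and replicate enough to resolve 1.5-fold shifts. We will report compensation as supported if the clones are hypersensitive to the paralog inhibitor, but not to the sparing or unrelated compounds.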